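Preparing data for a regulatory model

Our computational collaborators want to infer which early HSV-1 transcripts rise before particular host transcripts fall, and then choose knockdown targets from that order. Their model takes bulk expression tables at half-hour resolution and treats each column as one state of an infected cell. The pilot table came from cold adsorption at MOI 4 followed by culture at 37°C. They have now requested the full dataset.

Change the infection before collecting more. The pilot's columns blend cells whose expression began up to hours apart, obscuring the short delays the model needs. Stricter entry timing is unlikely to rescue them, because much of the variability appears to originate in the nucleus.

1. Plan the whole course at 39°C, as this does most to bunch the starting times.
2. Apply virus at a multiplicity near 20 for one hour at 4°C, rocking at 15-minute intervals. Exceeding the dose needed for coverage reduces the earliest cells' head start.
3. Wash once with cold PBS, warm promptly, and record that as zero. Monitor a dummy well, because temperature drift makes runs inconsistent.
4. Pair every harvest with a 39°C mock. Otherwise the model may attribute heat responses to viral genes.
5. Image a native viral gene's onset at both 37°C and 39°C, since the benefit is known mainly from a heat-inducible reporter in Vero cells.
6. Tell the modelers that some mixing remains, so closely spaced events and late genes may stay unresolved.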